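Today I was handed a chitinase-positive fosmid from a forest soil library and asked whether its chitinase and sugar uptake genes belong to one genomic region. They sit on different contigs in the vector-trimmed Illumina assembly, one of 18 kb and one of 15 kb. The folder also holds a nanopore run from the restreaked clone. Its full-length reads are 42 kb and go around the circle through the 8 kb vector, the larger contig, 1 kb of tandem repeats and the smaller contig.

My first question is what lies between the contigs. With only a trimmed short-read assembly, I could not tell a broken insert from two independently cloned fragments separated by two backbones, and a combined length of 33 kb would fit either.

Here the nanopore reads answer that. They cover the whole molecule, contain the vector once, and pass from one contig to the other through a repeat with no vector in it. The lengths agree, since 8 plus 18 plus 1 plus 15 is 42. The repeat also explains why the Illumina assembly stopped there. This is an ordinary single insert, and I have no reason to order more structural work.

I will take the long-read sequence as the scaffold, polish it with the short reads, remove the backbone and annotate the 34 kb insert as a unit. It gets one taxonomic assignment. I will report that the chitinase and uptake genes lie in the same cloned region, giving their spacing and orientation from the finished map.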